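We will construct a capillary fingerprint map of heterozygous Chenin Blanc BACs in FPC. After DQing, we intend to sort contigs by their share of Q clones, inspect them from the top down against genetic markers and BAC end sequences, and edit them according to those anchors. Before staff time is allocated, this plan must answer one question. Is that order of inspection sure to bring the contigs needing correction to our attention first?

**Rationale.** It is not guaranteed, because results differ between laboratories. It is worth testing, since grapevine contigs that join different chromosomes can survive DQing, mostly with about 20% or more Q clones. They arise before end-merging and usually withstand a 1e-60 rebuild, so neither reviewing merges nor raising stringency can replace anchoring.

**Classification.** A contig will be scored as chimeric when two or more clones anchor to one chromosome and two or more others to a different one.

**Validation.** Before sorting, we will match contigs having at least 20% Q clones with low-Q contigs by size and anchor count, and compare their chimera rates. A difference resting on only a few chimeras will count as unresolved.

**Allocation.** A clear excess in the high-Q group will justify trying the proposed order. Any other outcome will send staff to a broad anchor screen.

**Correction.** Q fraction alone will never trigger a split. Each confirmed false join will be traced in the pre-merge build and retried at 1e-60. Those that persist will be cut manually into pieces that each anchor to one region.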